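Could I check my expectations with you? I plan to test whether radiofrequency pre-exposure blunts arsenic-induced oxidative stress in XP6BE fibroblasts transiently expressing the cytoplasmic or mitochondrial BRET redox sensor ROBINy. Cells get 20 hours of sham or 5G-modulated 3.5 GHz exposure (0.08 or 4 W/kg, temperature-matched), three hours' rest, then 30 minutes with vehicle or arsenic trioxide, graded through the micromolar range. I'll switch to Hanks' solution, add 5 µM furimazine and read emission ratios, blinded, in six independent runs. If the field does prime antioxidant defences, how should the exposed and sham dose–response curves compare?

Your cells have 23 hours to build any defences before meeting arsenic. Induced antioxidant enzymes and glutathione generally last many hours, so the three-hour rest shouldn't erase priming.

One concern is whether 30 minutes of challenge can reveal it. That is short for mounting a new transcriptional response, but you are testing protection already in place. Arsenite enters and binds thiols within minutes, including those of redox enzymes, so the cell meets it with whatever reserves it has. The lowest doses may do little, but a graded series needs only some doses on the rising part of the response, and your sham curve will show whether you have them.

The cells could also begin recovering in Hanks' solution. However, thiol-bound arsenic doesn't leave as soon as the medium does, so a read within a few minutes, equally timed across groups, should retain the stress. The emission ratio also largely cancels differences in sensor expression and furimazine decay.

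If the field primes defences, expect the exposed curve to shift towards higher arsenic concentrations, with a smaller change from vehicle at intermediate doses and possibly a lower maximum. The curves should be close at vehicle and may converge if the sensor saturates. The shift may differ between compartments and needn't scale with exposure level. Overlapping curves with a clear arsenic response would argue against priming under these conditions.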